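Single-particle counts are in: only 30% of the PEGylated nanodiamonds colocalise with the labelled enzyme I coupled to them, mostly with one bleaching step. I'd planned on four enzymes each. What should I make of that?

Most likely your loading really is low. With random attachment, 30% occupancy means about 0.36 visible enzymes per particle, with 83% of occupied particles carrying one, which matches your bleaching steps. I'd check these in order:

1. Coupling may have been inefficient, usually through hydrolysed reactive groups. Use fresh reagents and five to ten times the enzyme concentration. If a small reactive dye also couples poorly, increase the functional PEG fraction.
2. Dense PEG as long as the tethers may hide sparse reactive ends from proteins, even if dye couples well. If your lengths match, try 5 kDa tethers among 3 kDa PEG.
3. Some enzymes may be dark. Measure dyes per enzyme and image fresh fields, although four per particle would require only 9% to be visible.

Activity per particle confirms low loading fastest, since dark enzymes still work. If loading stays low, try click coupling with protruding azide PEG and DBCO-labelled enzyme.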